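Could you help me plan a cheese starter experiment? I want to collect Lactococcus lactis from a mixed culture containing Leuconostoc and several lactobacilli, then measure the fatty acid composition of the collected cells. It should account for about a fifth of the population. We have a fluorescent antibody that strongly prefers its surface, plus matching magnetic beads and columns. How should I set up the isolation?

Start by testing whether other species come along, since their fatty acids would enter your profile. This happens in Lactobacillus acidophilus capture despite a selective antibody, probably through cells adhering to the target. A warm trypsin-EDTA treatment reduces it there while preserving capture. For Lactococcus it is a risk to check, and your antigen may be more sensitive to trypsin.

1. Label one sample, remove excess antibody, bind the beads and wash. Divide it in two.
2. Keep one half in your usual separation buffer. Resuspend the other in 0.25% (w/v) trypsin-EDTA and hold it at 37 °C for 15 minutes. Copy that whole treatment before adjusting anything.
3. Run the halves on separate columns, and examine both eluates and flow-throughs by cytometry to compare purity and recovery.
4. Plate the eluates and sequence their 16S genes, since cytometry alone can give a flattering picture.
5. Check with pure Lactococcus whether the incubation shifts the fatty acid profile.

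Adopt the treatment if purity rises while recovery and the pure-culture profile hold.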